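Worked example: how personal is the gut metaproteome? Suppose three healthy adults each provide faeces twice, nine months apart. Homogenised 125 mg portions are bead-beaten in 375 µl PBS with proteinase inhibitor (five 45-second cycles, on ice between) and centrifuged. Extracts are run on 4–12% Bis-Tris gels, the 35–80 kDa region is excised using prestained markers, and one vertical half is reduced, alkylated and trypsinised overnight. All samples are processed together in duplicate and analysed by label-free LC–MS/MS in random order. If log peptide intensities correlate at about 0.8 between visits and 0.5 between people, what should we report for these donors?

The comparison rests on the gap between 0.8 and 0.5, so I would ask whether processing could have produced it. Bead-beating efficiency, gel migration, cutting and MS response all vary, and proteins near the 35 and 80 kDa boundaries are especially sensitive to the cut. But to mimic individuality, those errors would have to follow each donor across two separate specimens. Processing everything together and randomising the run order leaves little opportunity for that. The gap is also large: with similar overall variances, it means the variance of differences between people is about 2.5 times that between visits. Random technical noise would tend to lower both correlations, and your duplicates will show by how much.

The other consideration is that you see only part of the proteome, mainly abundant, PBS-extractable proteins in one size range, including some host and dietary proteins. That selection applies to every sample, so it limits the scope of the claim without undermining the comparison. Shared abundant proteins probably account for much of the 0.5 baseline.

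I would report that, in these three donors, the measured faecal metaproteome was individually distinctive and relatively stable across two samples taken nine months apart, with each person resembling themselves (r about 0.8) more than the others (r about 0.5). Give the duplicate correlations alongside, since the shortfall from 1 includes technical noise as well as biological change, and specify that the result concerns the soluble 35–80 kDa fraction.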